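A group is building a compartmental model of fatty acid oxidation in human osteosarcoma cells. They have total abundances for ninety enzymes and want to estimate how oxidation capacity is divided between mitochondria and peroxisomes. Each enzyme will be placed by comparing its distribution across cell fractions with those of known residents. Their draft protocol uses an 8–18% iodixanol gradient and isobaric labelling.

**1. Which choice should they revisit before modelling?**

They should reconsider the gradient, where both organelles can band closely, so that capacity gets credited to the wrong compartment. Pelleting rate follows diameter² × (particle density − medium density). Differential centrifugation can therefore distinguish them more clearly, probably through size, even though no pellet is pure.

**2. How should they obtain the locations?**

They should break cells gently in isotonic sucrose without detergent, remove intact cells at 200 × g, and take nine successive pellets up to about 120,000 × g, keeping the supernatant. Each replicate fills one multiplex. After normalising profiles to sum to one, they merge unresolved marker classes and classify. Only confident assignments should enter the capacity totals, with the remainder reported as unassigned.

**3. What could still mislead the model?**

Peroxisomes may resemble endoplasmic reticulum (ER), ER may resemble plasma membrane, and lysosomes may resemble mitochondria. Also, pelleting's advantage is known from just one line, and laboratories' results differ. Mouse liver peroxisomes, once pelleted, band well below mitochondria in denser iodixanol. A pilot with markers for all five compartments should come first.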